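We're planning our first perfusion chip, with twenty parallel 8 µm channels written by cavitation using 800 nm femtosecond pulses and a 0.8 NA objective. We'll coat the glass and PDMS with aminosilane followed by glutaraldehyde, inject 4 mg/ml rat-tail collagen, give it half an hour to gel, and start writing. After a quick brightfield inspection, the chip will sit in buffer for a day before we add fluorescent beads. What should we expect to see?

Most people would worry about the gel peeling off the walls and letting beads leak around it, but your surface treatment takes care of that.

I'm more interested in the order of events, because you make the voids when the material is youngest and let it rest afterwards. A void opened by gas needs walls that can stand alone at the moment the gas departs. Any strength they gain later arrives too late to help.

For your chip, that moment comes between tens of seconds and two hours after writing. The brightfield inspection may well show twenty convincing lines, with bubbles still inside them. But collagen that fresh closes as the bubbles collapse, most likely because it hasn't finished crosslinking. Next day, I'd expect beads to gather at the gel face, with few or none getting across. Having seen those lines, you would naturally suspect the beads or the pump.

Move your day in buffer so that it comes before the writing. A gel that has set isn't necessarily fit for cavitation, but after about 24 hours of hydrated ageing, this collagen supports stable, perfusable channels around 8 µm wide. The evidence for that interval is qualitative and the minimum is unknown, so don't shorten it without testing. Calibrate the dose in day-old gel at your working depth, write the array, and postpone your inspection until the bubbles have cleared. Then measure the lumens by confocal reflectance and perfuse beads of about 0.5 µm, which should travel from one end to the other.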